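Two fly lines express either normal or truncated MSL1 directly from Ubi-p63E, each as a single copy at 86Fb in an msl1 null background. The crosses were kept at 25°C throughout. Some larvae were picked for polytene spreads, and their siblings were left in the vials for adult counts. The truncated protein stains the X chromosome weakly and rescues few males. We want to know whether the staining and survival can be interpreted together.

The dissected larvae and the counted adults grew in the same vials at 25°C. To see why that settles the matter, follow how each measurement arises.

Write protein abundance as P = f(g, T), where g includes construct, site and copy number, and T is rearing temperature. Staining and survival each depend on P and on how well the protein works. For a given genotype, stage and tissue, the temperature-related dose ratio between the assays is f(g, T for spreads) / f(g, T for survival).

That ratio can exceed one when larvae for spreads grow at 18°C. Unlike GAL4/UAS, Ubi-p63E can give more protein in the cold, although the evidence is limited to co-expressed MSL1 and MSL2 at 86Fb. The surplus could hide a binding defect.

Here the ratio is f(g, 25°C) / f(g, 25°C) = 1, so no temperature correction or additional rearing is needed. Compare X staining between the lines, calculate male survival relative to sisters, and interpret the results together. The truncation impairs both accumulation on the X and rescue.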